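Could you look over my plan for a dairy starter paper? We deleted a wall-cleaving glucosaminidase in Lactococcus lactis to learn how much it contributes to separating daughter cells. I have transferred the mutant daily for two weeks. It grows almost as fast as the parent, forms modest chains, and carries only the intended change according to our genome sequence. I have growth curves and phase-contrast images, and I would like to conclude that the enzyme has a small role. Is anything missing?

You need measurements from before those two weeks of transfers. A separation mutant can shed much of its defect in about five passages while its sequence shows no suppressor. The evidence is qualitative and concerns an amidase in one other species, so test your strain directly.

1. Recover stocks frozen at isolation, or remake the deletion. Freeze several independent mutants immediately, including tiny or sticky ones, and count construction steps as passages.
2. Record growth, texture and morphology at once. Begin on agar, since a badly impaired isolate may fail in broth.
3. Transfer the mutants and parent as many times as your current culture, freezing samples along the way.
4. Compare early and late stocks together with minimal regrowth. In gently prepared wet mounts, record all chain lengths and clumps, watching for loss of the longest chains. Judge each trait separately.
5. Sequence both stages and complement the deletion, remembering that neither establishes the original severity.

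If the defect fades, publish both states with passage numbers and base your conclusion on the earliest. If the stages agree, your existing measurements are reasonable for those traits.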